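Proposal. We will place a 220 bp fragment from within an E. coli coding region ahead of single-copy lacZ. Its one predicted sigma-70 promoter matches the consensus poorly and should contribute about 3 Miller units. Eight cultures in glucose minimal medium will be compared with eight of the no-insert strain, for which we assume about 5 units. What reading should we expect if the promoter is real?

Review. Any forecast here rests on one construct supplying the background for another. When a reference produces signal that the test sample doesn't share, the difference between them understates the effect. Pharmacologists meet this with PIR3.5, a supposedly inactive control that, for unknown reasons, kills more cells of one leukaemia line than the inhibitor it accompanies.

Predicting 8 units assumes that all 5 background units survive insertion. They may not, perhaps because the insert breaks a cryptic junction promoter. If only 2 survive, a real promoter brings you back to 5, and eight cultures will give a precise but misleading tie. Evidence for such shifts is thin, and yours could differ in size or direction.

Please state that a reading near the no-insert value would leave weak activity unresolved. Then add a fusion identical except for a thymine-to-adenine change at −7 in the −10 element, and grow all three strains together. The prediction you can defend is that the intact fragment will exceed this mutant by about 3 units.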